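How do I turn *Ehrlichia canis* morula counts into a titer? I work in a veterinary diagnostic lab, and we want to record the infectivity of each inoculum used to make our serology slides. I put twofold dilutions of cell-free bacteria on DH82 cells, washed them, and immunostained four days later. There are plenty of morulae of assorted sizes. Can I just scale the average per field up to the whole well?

You can only do that if each morula came from one infectious unit in the inoculum. By day four, some may have discharged their bacteria and started others, which would distort the count in either direction.

For the related *Anaplasma phagocytophilum*, the remedy is chloramphenicol at 105 µM (34 µg/ml), added shortly before release, which requires bacterial protein synthesis. Neither the schedule nor the drug's effect can be assumed for *E. canis*, so check both.

1. Move hourly supernatants from a washed, infected culture onto fresh cells, and note when they become infectious.
2. On a new dilution plate, add the drug about two hours before that point, provided morulae are countable. Leave it on through to fixation.
3. Confirm that morulae remain full and separate, without clusters of tiny new ones, and that counts halve with dilution.
4. Take the mean of four 40× fields in wells with under 50 morulae per field.

If those checks pass, units/ml = mean × (well area ÷ field area) × fold dilution ÷ inoculum volume in ml.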